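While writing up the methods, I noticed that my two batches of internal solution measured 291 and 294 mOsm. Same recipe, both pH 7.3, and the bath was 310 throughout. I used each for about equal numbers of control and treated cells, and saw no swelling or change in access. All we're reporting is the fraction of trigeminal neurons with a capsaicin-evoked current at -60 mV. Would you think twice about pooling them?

No, I'd pool them. A difference of 3 mOsm is about 1%, which is ordinary variation between batches and close to the repeatability of many osmometers. Both internals sit suitably below the bath, and there's no reason to expect that gap to change whether a neuron responds to capsaicin. You also balanced the batches across groups, so neither is tied to treatment.

In the methods, you can simply write, "The internal solution was pH 7.3 and 291 to 294 mOsm, and the bath solution was 310 mOsm."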